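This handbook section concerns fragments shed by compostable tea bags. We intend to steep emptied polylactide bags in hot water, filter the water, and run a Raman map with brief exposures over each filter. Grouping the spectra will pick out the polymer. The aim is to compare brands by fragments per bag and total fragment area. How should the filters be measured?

1. Count and size fragments from an optical image of an uncrowded filter. Fast clustered maps miss polylactide particles and much of their area, possibly because the spectra are weak.

2. Identify each fragment with one spectrum of about 20 seconds near its centre, since appearance cannot establish the polymer.

3. Map a few of the same fields and compare confirmed counts and outlines. Labs report differing outcomes, so our own system needs this check.

4. Keep mapping only if agreement is close enough to compare brands. Otherwise, use steps 1 and 2 for every tea bag.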